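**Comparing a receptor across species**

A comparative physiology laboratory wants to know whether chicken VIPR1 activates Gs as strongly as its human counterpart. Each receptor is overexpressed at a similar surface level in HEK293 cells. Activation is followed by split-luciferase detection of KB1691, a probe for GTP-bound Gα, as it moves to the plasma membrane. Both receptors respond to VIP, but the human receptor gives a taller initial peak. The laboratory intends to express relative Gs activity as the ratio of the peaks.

That ratio may mix two pathways. Although KB1691 and Nb37 are regarded as Gs sensors, both also respond to Gq/11 activation. VIPR1 activates both families at the plasma membrane, where the Gq/11 contribution is fast and brief. A taller peak could therefore reflect stronger Gq/11 coupling alone. Vehicle and receptor-free wells cannot reveal this, because the extra signal also requires the stimulated receptor.

Compare the responses that survive Gq/11 inhibition, treating each receptor as follows.

1. Roughly 24 hours after transfection, wash and lift the cells, then pellet them at 500 × g for 3 minutes.
2. Resuspend in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, containing 5 µM coelenterazine-h.
3. Divide the suspension in two. **Give one portion 1 µM YM-254890, a Gq/11 inhibitor,** and the other matched 0.1% DMSO.
4. Transfer 100 µL per well to white plates and incubate for 30 minutes at 37°C. **Leave the inhibitor in until the last reading.**
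5. Record a baseline every 30 seconds for 5 minutes.
6. Add 1 µM VIP or vehicle to wells from both portions and record for 30 minutes.
7. Divide each well's luminescence, L, by its mean baseline, L₀. For each pretreatment, calculate ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle).
8. Take ΔLum(inhibitor) as the Gs component, and estimate Gq/11 as ΔLum(DMSO) − ΔLum(inhibitor). Inspect the complete curves before integrating and comparing species.

The approach rests on two overexpressed receptors in HEK293 cells at high agonist concentrations, so verify it for the chicken receptor. The inhibitor should abolish any response left in Gαs/Gαolf double-knockout cells and do nothing in Gαq/Gα11 double knockouts. Sensitivity to it does not prove that the probe binds Gq/11 directly, and crosstalk may make the subtraction inexact. Where treated and untreated curves coincide, later runs can omit it.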